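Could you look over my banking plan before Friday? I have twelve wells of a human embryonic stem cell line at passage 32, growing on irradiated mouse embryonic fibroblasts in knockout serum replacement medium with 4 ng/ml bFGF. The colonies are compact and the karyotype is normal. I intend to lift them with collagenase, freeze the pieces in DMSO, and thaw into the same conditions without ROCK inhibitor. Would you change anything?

Go ahead as planned. Freezing Accutase single cells can beat freezing clumps when cultures are adapted to human mesenchymal feeders without added bFGF, a system in which bFGF itself hinders recovery. Your feeders are mouse fibroblasts, so that exception gives you no reason to change.

Lift the colonies gently and keep the pieces intact, because isolated cells survive poorly without ROCK inhibitor. Use your normal DMSO procedure and retain bFGF after thawing, as it prevents differentiation on mouse feeders. Thaw one test vial to confirm recovery, markers, and karyotype.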